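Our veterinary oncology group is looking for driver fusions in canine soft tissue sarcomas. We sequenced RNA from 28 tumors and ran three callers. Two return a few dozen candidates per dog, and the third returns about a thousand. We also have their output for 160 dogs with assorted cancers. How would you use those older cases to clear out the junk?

Keep the three callers' evidence separate. If any call counts as an occurrence, your third program will dominate the archive, and its mistakes could get a true sarcoma driver discarded as common.

Map names to one canine annotation and match pairs in either order, saving each caller's details. In the new tumors, require two callers. Demanding all three would lose real events.

Next, calculate the fraction of the 160 dogs in which two or more callers found each pair in the same sample. Reject pairs above 10%, raising that limit if a real driver could approach it. Calculate frequencies for each caller too. When just one is high, discount that vote and examine the remaining support.

Remove same-strand neighbors under 200 kb apart, and require four reads from some caller. Established pathogenic pairs bypass these filters with two votes and go to manual review with one.

These settings come from human tumors, and the frequency rules are inferred. Test confirmed canine positives, leaving each dog out of the archive, both with and without the bypass.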